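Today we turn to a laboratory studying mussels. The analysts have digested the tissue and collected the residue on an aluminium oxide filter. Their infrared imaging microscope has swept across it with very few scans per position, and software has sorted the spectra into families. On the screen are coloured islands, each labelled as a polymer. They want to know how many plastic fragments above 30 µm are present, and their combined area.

You might be tempted to count the islands and total their pixels. But in infrared imaging, as in Raman, spectra deteriorate towards particle edges. With little signal, rims go unassigned and some fragments disappear or break apart. A quick Raman map may retain around half the number and a third of the area. Those are not correction factors, and infrared losses may differ.

So let a photograph supply the geometry, and let spectra supply the identity.

First, clamp the filter flat and photograph it in darkfield, giving your smallest target more than about 50 pixels of area. Touching particles merge, so deposit less if it is crowded.

Second, blur lightly and threshold each pixel against its Gaussian-weighted local mean minus a constant. Make separate passes for large and small particles, starting with windows of about 49 and 9 pixels. A single global threshold can miss many.

Third, mark several images by hand. Adjust the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret diameters, which are caliper widths. Inspect misses and false detections separately, since they cancel in totals.

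Fourth, take one longer spectrum at each centre, moving well inside the material for curved or hollow shapes, and match it to a library. Raman needs about 20 s. In infrared, accumulate enough scans for a clear match. Try several spots on some particles to confirm that one suffices.

Fifth, count the confirmed plastics and sum their optical areas. If you measure a random n of N detected particles, multiply both totals by N/n.

Poorly visible or mixed particles may still need careful mapping. Laboratories also disagree about the losses, so test yours. Overlay map and photograph, rejoin split regions, remeasure visible unassigned particles for longer, and divide mapped area by confirmed optical area.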